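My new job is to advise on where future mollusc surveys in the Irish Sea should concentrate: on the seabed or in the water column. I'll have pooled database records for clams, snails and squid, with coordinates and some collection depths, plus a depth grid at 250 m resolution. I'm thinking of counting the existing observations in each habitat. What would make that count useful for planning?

A hasty count could have me declaring the seabed neglected when my own filter had removed the evidence. Among pooled northern European records with depths, about half are deeper than their pixel's seafloor, and very few survivors are classed as benthic.

Why so many? Possibly bottom samples sit right at the cutoff, where small errors reject them. A processing artefact could also be responsible. My decision doesn't depend on which it is, because either way a shortage after filtering can't establish poor sampling.

Other groups don't all get the same result, so I'll take a random sample with depths and count known bottom dwellers and other taxa before and after the pixel filter. A steep fall in either means substantial filtering.

For the full set, I'll exclude records reported below 500 m on that contour's shallow side, expecting very few. Next I'll label the rest planktonic, benthic or below-seafloor against their pixels, allowing for reported accuracy. Mismatches will stay on file, flagged and out of the habitat counts. My advice will show both losses separately and won't rest on benthic scarcity alone.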